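On paper, the enzyme Sirt4 releases one nicotinamide for each peptide it converts. A hydroxymethylglutaryl peptide, however, also provokes release while remaining unchanged, which a peptide-free blank misses. Any signal with a second source exaggerates the process it is meant to track.

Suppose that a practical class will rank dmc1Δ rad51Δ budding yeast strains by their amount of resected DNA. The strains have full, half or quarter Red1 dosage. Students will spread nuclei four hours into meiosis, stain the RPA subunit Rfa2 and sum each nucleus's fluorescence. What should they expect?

Here too, a whole signal is credited to one process, so anything else feeding it inflates the estimate.

| Enzyme assay | Spreads |
|---|---|
| Nicotinamide released | Total Rfa2 |
| Peptide converted | RPA on resected DNA |
| Unproductive release | RPA clumps in DAPI-poor regions |

Clumps become more common as Red1 falls, so expect the totals to overstate resection in low-Red1 strains, by an unknown amount. Quarter-dosage cells really do resect further, which makes the error easy to overlook.

Whole-nucleus Rfa2 is an unsafe measure of resection, since clumps form even in rad50S cells, which make breaks but cannot resect them. Have students score clumps separately from chromosomal foci and tracks, alongside a rad50S version of each Red1 genotype. Establish tract lengths with a hotspot Southern blot.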